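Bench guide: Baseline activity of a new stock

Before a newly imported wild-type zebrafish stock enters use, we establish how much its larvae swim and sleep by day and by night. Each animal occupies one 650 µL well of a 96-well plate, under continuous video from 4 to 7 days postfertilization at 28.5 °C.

1. Bring the medium to rim level, wipe the rims dry and apply clear qPCR adhesive film. This stops evaporation, whereas topping up open wells leaves salinity rising and falling daily.
2. Keep the film on until day 7. Suffocation is the natural fear, but experience indicates no evident harm, and behavior is reportedly stronger.
3. Reject wells showing bubbles at either the start or the finish, since their tracking is unreliable. Plate surplus larvae to compensate.
4. Verify that daytime swimming stays high to the end, because the benefit has not been quantified.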